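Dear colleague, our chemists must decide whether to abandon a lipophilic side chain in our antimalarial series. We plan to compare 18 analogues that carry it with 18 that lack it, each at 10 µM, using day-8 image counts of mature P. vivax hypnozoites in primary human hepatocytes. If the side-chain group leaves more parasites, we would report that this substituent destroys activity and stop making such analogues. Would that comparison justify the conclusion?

Compare host nuclei with vehicle for every analogue before you compare the two groups. Parasite counts in this assay often rebound at doses that harm hepatocytes. If the side chain adds toxicity, those analogues could look inactive at 10 µM while working well lower down, so the plan as written cannot support your claim.

1. Mark each analogue with about 20% or more nuclei loss as unresolved, including any apparent winners. Toxicity can lower parasite counts too.

2. Run these through twelve threefold dilutions from 50 µM, in duplicate, alongside their partners without the side chain. Few may turn out to be hidden actives, but your conclusion depends on knowing.

3. Determine where each causes 20% nuclei loss. Fit sigmoids without the points that show both toxicity and rebound, leaving those points visible.

4. Compare reproducible inhibition, including partial inhibition, at doses with no nuclei loss.

If the side-chain analogues are weaker where the host cells are intact, report reduced day-8 activity. If they inhibit just as well there, tell the chemists that the problem to solve is toxicity.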